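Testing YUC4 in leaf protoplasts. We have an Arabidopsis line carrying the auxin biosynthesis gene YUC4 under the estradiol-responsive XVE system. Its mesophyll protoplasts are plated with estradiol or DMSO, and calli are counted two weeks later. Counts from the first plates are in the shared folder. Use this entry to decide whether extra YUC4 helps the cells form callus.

Uninduced XVE cells can leak enough enzyme to boost callus, so estradiol versus DMSO can hide a benefit.

1. Plate wild type alongside at equal density, because it supplies the transgene-free baseline.
2. Give both genotypes nothing, vehicle, or 0.1, 1 or 5 µM estradiol, since strong induction can overshoot.
3. Treat separate wells at plating and just before division (around day 4), since later may work better.
4. Compare calli per protoplast between genotypes under every treatment, including zero, where leakage shows. Block by three independent isolations and correct for multiple tests.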